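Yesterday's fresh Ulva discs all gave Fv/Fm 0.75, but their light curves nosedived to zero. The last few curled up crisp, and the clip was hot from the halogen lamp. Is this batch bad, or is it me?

The batch is almost certainly fine, and the lamp is the likely culprit. An Fv/Fm of 0.75 is healthy for Ulva, while a hot clip and crisp discs mean they heated up and dried out during the run. Ulva is only two cells thick, so this can happen within minutes. The clip probably got hotter through the session, which would explain why the last discs fared worst.

Cut new discs and measure them submerged in seawater at collection temperature, ideally in a water-jacketed chamber or a dish standing in a water bath. Use an LED source if you have one. Otherwise, move the halogen back and put a heat filter or a few centimetres of water in a clear dish in the beam, then remeasure the light at the disc position. If you must use the clip, keep the disc on seawater-soaked filter paper and let the clip cool between runs.

Too much light for too long could also contribute. Start with about eight steps of 10–20 seconds, from roughly 10 to 1,000 µmol photons per square metre per second, using a new disc for each curve. Effective yield normally falls as light rises, while electron transport rate should climb and level off. At very high light, the yield becomes too small to measure reliably and the calculated rate can drop to zero, so omit those steps.

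For a quick check, run three discs the old way and three submerged and cool, measuring temperature beside them. Recheck Fv/Fm after 20–30 minutes in dark seawater. If only the cool discs give sensible curves and recover to near their starting value, you have your answer. If they also crash, lower the top intensity and check that the signal is neither weak nor overloaded and that the saturating pulse reaches a plateau.

Discard yesterday's curves, but keep the initial Fv/Fm values. Cutting discs the evening before and holding them in aerated seawater lets them recover from wounding.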